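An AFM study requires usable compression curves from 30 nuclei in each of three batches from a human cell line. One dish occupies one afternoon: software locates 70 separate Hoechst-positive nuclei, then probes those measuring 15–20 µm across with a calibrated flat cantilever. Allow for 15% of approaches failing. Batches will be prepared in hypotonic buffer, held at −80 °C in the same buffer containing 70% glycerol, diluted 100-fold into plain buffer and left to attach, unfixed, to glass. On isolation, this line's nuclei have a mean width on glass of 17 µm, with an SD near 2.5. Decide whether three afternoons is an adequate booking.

For a roughly normal distribution with mean 17 µm and SD 2.5 µm, about 67% of nuclei fall between 15 and 20 µm. Seventy located nuclei would give 47 candidates and about 40 usable curves, with a sampling SD near four. On those numbers, a dish would miss 30 only about 1% of the time.

However, those widths describe nuclei on isolation, and the AFM will see nuclei stored in 70% glycerol. Nuclei prepared in hypotonic buffer are swollen, and concentrated glycerol and cold storage may shrink them or change their envelopes and chromatin. Hundredfold dilution leaves only 0.7% glycerol, so residual viscosity is unimportant, and the nuclei may swell again. It does not guarantee that they regain their original size or spread on glass to the same width. Hoechst will still identify shrunken nuclei, so they would use up places among the 70 before being rejected.

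A modest shift would matter. With the same SD, a mean of 15 µm gives about 28 usable curves, and a mean of 14 µm gives about 20. The 15% allowance covers failed approaches and offers no protection against this earlier loss. Persistent shrinkage is only a risk, but a 12% reduction in width would erase the margin in all three sessions, and it can be detected without AFM time.

Before confirming, take one stored aliquot through the planned dilution and attachment, and measure a couple of hundred nuclei on an ordinary fluorescence microscope. If about two thirds still fall within 15–20 µm, book three afternoons. If the fraction is around 60% or lower, extend the booking to match the measured yield, allowing one spare afternoon near 60% and two dishes per batch at 35–50%.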